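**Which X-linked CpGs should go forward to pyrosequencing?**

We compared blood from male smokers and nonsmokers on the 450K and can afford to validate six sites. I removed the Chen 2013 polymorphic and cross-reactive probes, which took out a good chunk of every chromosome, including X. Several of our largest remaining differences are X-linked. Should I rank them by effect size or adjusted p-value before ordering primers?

**Best answer**

Hold the order, because either ranking could favor a genetic artifact. All those X removals came from the cross-reactive list. Chen's polymorphic list flags nothing on either sex chromosome, however much it removes elsewhere. With only one X, a man carrying a variant under a probe can give an extreme reading, and an uneven spread of carriers can resemble a smoking effect.

You can see the gap by looking up each list's unique IDs in the manifest and tallying chromosomes, one list at a time. A merged tally hides it.

Next, screen X and Y with a recent annotation that does contain X entries. Exclude probes with variants above 1% minor allele frequency in the last five bases or at the extension site. That should flag around 150–180 X probes, a small loss that could still include your favorites.

Rerun the analysis and rank the survivors, considering both significance and whether pyrosequencing can resolve the difference. If your participants' ancestry is poorly represented in variant databases, inspect the finalists' fluorescence intensities for genetic artifacts too.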